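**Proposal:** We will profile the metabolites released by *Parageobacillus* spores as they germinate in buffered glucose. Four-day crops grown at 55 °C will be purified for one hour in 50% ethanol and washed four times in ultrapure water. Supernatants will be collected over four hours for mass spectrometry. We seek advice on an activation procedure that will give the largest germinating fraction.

**Review:** The open step is usually filled by a stock heat treatment, on the assumption that whatever looks intact afterwards still works. That assumption is unsafe, because some components give way sooner than others. In cell culture, for example, heat-inactivated serum yields less of the complex between the signal Wnt3a and its carrier protein, probably because heating harms the carrier.

Here the component at risk is whatever lets a spore respond to glucose. If it failed, the supernatants would come from largely dormant spores, and background leakage might be reported as the chemistry of germination.

Whether heat helps these spores depends on their history. In *Parageobacillus* and *Geobacillus*, 30 minutes at 100 °C activates water-washed spores, and the proposed ethanol treatment activates them by itself. Applying that heat after ethanol leaves no more than 5% germinating, and intervening washes do not prevent this.

I recommend naming the ethanol step, at 25 °C, as the sole activation, and stating that no heat shock follows. Before committing instrument time, incubate a portion at 55 °C with and without 100 mM glucose, and confirm darkening among 100–150 spores at four hours.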